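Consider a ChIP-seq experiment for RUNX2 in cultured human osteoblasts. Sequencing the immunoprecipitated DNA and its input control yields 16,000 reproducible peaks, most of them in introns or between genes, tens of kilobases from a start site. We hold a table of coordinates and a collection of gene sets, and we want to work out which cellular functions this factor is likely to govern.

A peak records binding without identifying a target. Within 5 kb of a start site, the nearest gene is a reasonable guess. Farther away, DNA looping can bypass genes, so contact or activity-correlation links take priority. That evidence concerns particular elements, so preserve their boundaries instead of widening them to 1 kb.

Yet experiments capture only some links. An unlinked peak can therefore still carry signal, and deleting it sacrifices sensitivity. Hence:

Targets = linked genes for distal peaks that have them, and the nearest gene otherwise.

Finally, test enrichment, adjusting for each gene's assigned length.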